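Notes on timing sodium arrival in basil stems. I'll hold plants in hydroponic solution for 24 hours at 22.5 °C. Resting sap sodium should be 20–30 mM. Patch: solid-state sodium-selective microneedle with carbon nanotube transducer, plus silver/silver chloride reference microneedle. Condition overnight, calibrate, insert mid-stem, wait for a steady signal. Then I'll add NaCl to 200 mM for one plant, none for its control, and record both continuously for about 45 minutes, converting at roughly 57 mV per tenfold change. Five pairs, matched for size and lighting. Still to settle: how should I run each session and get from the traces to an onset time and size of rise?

The potential follows log sodium activity, so a doubling gives about 17 mV. Conditioned nanotube sensors drift roughly a millivolt per hour, equivalent to about 3% over 45 minutes, too little to mimic or hide a substantial rise.

I'll record ten minutes of steady baseline, add salt at time zero, and handle the control identically. After zeroing each trace to its baseline, I'll subtract the control. Onset is the first rise above three baseline standard deviations that lasts a minute. Fold rise is 10^(ΔE/57), using the final two minutes' mean in mV, and multiplying by baseline concentration gives final sodium. I'll report onset and rise as means and standard deviations across five pairs.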